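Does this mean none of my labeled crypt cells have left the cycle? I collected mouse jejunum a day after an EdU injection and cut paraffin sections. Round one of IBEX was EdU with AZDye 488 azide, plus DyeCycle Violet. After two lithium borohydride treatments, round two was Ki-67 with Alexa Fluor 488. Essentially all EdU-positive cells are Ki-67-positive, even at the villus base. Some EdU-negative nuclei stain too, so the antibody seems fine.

Your second green image was formed by two sources, the Ki-67 antibody and the EdU from round one. Clicked AZDye 488 remains strong after two borohydride treatments, even though the similar dye on an antibody bleaches well. That pushes apparent overlap toward 100% whatever the cells are doing, so these images cannot answer your question. The stained EdU-negative nuclei show that the antibody works, but they do not validate any double positives.

Take the next section from the block and detect Ki-67 in far red. Once you have clicked, put nothing else in green. You can align rounds on DyeCycle Violet, which also persists.

If you only have the green antibody, reverse the order. Image Ki-67, apply lithium borohydride at 1 mg/mL for 15 minutes, check that the green signal has disappeared, and click last. The click still works after bleaching.

How much EdU signal survives has not been quantified. To see its effect on your scoring, run your original sequence without the Ki-67 antibody and count the EdU-positive nuclei that still pass your cutoff.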